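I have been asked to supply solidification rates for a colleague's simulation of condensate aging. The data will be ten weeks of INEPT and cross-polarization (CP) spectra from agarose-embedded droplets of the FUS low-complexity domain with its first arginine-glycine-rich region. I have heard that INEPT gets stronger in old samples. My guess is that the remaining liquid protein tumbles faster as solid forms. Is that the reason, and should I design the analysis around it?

I should plan for the rise, but I cannot claim to know its cause. In this fragment, INEPT becomes sharper and stronger over weeks and can continue upward after CP has leveled off. Faster tumbling might explain that, though it has not been demonstrated. Slow proteolysis could produce the same spectra by freeing small mobile pieces. The picture also varies from one lab to another, so I need to see the trend in our own material.

What matters most is giving each signal its own curve. A single liquid-to-solid rate would force INEPT downward and could hand my colleague a distorted timescale. Even early on, CP can double while INEPT loses only about a tenth. I will leave the CP intercept free, since solid shows up within hours of packing and spinning, and I will not project early slopes forward.

First I will freeze a starting aliquot. I will record both spectra repeatedly through 48 hours, then on days 37 and 73, at 278 K and 17 kHz, keeping the rotor at room temperature in between. Every session gets the same settings, an intensity reference and a weighing for water loss. I will integrate, because a narrower line is taller even at constant area. For CP I will allow about 10% between sessions, and for INEPT I will measure repeatability myself.

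Then I will compare the fresh, two-day and day-37 spectra. If INEPT has not risen beyond error, I will fit whatever trend is there. If it has, I will complete the series and run the rotor contents beside the aliquot on a peptide-resolving gel. Clean supernatant from a parallel tube would not rule out cleavage in the rotor. New fragments would mean possible degradation and a repeat with protease inhibitors and sterile handling. With intact protein and steady weight, I will describe the rise as part of this sample's aging, leaving the cause open.

My colleague will get an apparent CP growth rate and a separate INEPT curve, with no tumbling mechanism built in.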